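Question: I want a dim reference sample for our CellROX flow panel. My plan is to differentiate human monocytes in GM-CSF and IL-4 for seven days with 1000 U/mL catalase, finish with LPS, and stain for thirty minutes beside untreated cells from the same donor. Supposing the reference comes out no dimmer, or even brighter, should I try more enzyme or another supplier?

Best answer: You would be treating one compartment and reading another, with a week in between. Draining a cell product from the surroundings can be counted on to lower it inside only while production holds steady, and living cells adjust over days.

Your enzyme clears the medium, whereas your dye reports on the interior. A bright tube could therefore lead you to discard perfectly good catalase, and using that tube as your floor would make ordinary cells look negative.

In this particular culture, brighter is what to expect. On limited evidence, medium peroxide drops by roughly a third while CellROX climbs by more than half, apparently because the cells step up their own production. Before ordering anything, test the supernatant with Amplex UltraRed and peroxidase. Less peroxide there means the enzyme works. Compare median CellROX fluorescence in those same cultures, subtracting each arm's own unstained background. Next, add the NADPH oxidase inhibitor DPI or the mitochondrial antioxidant MitoQ, with and without catalase, to see whether the extra brightness goes away. Titrate around 10 µM and 20 nM respectively against vehicle, and choose as your reference a condition that proves both dim and viable.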